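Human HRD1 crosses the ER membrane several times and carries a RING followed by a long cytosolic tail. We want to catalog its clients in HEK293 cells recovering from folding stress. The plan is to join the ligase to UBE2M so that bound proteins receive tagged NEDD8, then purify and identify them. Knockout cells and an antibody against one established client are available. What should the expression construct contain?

Work backward from a detected peptide. Its protein was purified because it carried NEDD8. For that to happen, the fusion had to be present, be charged by E1, bind the protein and reach a lysine. Schematically:

Labeling rate ∝ fusion abundance × fraction charged × client occupancy × transfer rate.

Deleting only the RING aims to protect occupancy, and an expression blot confirms abundance. Neither establishes charging or transfer, and either factor can bring the product close to zero. Conversely, no term demands a membrane anchor, since a soluble fragment can reach a membrane protein's cytosolic face.

Because architecture cannot predict the product, measure it. Make three RING-free fusions: the smallest plausible cytosolic binding region, that region extended through its neighbor, and the complete RING deletion. Express them with tagged NEDD8 in knockout cells. Advance only those that both raise total conjugates above the unfused-HRD1 baseline and modify the established client.

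The preference for short pieces comes from AMFR, where CUE-containing fragments are the working choice. Which factor explains this is unknown, so HRD1 needs its own pilot.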